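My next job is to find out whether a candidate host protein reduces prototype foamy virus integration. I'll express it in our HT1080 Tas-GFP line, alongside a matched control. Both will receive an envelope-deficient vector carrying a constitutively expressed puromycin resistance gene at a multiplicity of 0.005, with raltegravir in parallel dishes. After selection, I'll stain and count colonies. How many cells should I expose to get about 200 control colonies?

Ordinarily I'd divide the desired count by the multiplicity, which falls short if the counted cells must also activate a Tas indicator. With RSV-RFP foamy virus in HT1080 cells, only around a tenth of the red cells do that by day two.

My endpoint, though, is survival in puromycin, and a colony counts whether or not it ever turns green. The ordinary arithmetic therefore holds: 200/0.005 = 40,000. I'll expose 40,000 cells per dish, select, and compare colony numbers, with the planned raltegravir dishes giving the background.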